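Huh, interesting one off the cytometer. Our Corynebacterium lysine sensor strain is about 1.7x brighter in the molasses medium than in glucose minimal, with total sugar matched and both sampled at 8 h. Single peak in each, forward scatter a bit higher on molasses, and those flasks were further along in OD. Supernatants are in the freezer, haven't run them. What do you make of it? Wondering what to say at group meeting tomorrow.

I wouldn't call it more lysine yet. My first guess is that cell size and growth stage explain much of it: bigger cells tend to hold more fluorescent protein, and your molasses cultures had higher scatter and were further along. A real increase is plausible too, since molasses supplies amino acids and vitamins, and its coloured components may add background fluorescence.

Before tomorrow, compare fluorescence within the same narrow forward scatter gate in both files. If the gap mostly disappears, size is the likely explanation. If you can, run the supernatants too, with fresh molasses medium as a blank, and compare lysine per OD. Bear in mind that the sensor sees the internal pool, while the supernatant reflects cumulative export.

At the meeting, I'd say, "The whole population is about 1.7-fold brighter on molasses at 8 h, but growth and scatter also differ, so we don't yet know whether it makes more lysine."

For the follow-up, sample both media at three matched ODs, wash the cells, and include sensor-free and constitutive fluorescent controls. Those will separate background and general expression effects from a lysine response.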